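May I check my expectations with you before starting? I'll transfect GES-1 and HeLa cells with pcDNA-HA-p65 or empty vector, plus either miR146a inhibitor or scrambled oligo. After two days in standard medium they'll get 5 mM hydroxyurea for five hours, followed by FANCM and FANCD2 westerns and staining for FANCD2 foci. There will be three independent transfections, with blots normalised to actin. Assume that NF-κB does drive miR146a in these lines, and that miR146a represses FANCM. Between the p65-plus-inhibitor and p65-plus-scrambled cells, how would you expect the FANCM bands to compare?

Let's start with what the band measures: total FANCM protein across all the cells we harvest. In both arms, p65 raises miR146a. With scrambled oligo, that miRNA represses FANCM, whereas the inhibitor sequesters it and lets FANCM synthesis continue. Two days should allow protein levels to separate. If the inhibitor did nothing, we'd see two similarly weak bands.

We might wonder whether p65 alone gives us active NF-κB. It carries its own transactivation domain, forms homodimers and pairs with endogenous p50, and overexpression generally outstrips the IκB holding it in the cytoplasm. The small HA tag would have to nearly abolish that activity to remove the induction, which is unlikely.

Could hydroxyurea create or hide the difference? Replication stress can alter FANCM phosphorylation and chromatin association, but both arms receive the same five hours. With whole-cell lysates, we have little reason to expect that to erase a difference built up over two days. Untransfected cells will dilute the contrast, but they won't reverse it.

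So we should expect a stronger FANCM band, relative to actin, with p65 plus inhibitor than with p65 plus scrambled oligo in both lines. It should return towards the level in cells given empty vector plus scrambled oligo. The difference will probably be moderate, and rescue may be partial if the inhibitor doesn't capture all the induced miR146a.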